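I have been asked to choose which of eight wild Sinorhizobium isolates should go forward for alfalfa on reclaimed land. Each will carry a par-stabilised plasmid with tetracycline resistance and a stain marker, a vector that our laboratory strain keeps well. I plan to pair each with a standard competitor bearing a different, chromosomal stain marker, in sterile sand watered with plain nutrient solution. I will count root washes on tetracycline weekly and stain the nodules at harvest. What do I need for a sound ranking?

These bacteria will spend weeks dividing without tetracycline, yet I will count only those that still resist it. Some wild bean Rhizobium strains lose the par-stabilised plasmid pGM01 from about a fifth to a half of their cells within 20 unselected generations, although a reference strain keeps it, as most others appear to. My Sinorhizobium isolates may behave quite differently, but our laboratory strain cannot vouch for them.

First, I will grow each marked isolate alone without antibiotic for about 20 generations. Two successive thousandfold dilutions, each regrown to the starting culture's density, will do. I will plate on nonselective agar and patch about 100 colonies onto tetracycline. Retention is the number of patches that grow divided by the number tested.

Second, I will set up plants inoculated with each isolate alone. For any isolate whose counts fall in the competition, I will recover colonies from those roots without antibiotic and patch them too.

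Third, wherever retention is near 100% in these checks, I will believe the selective counts. A strain can keep its plasmid and still decline steeply, so a fall alone earns no excuse.

Fourth, wherever the plasmid is lost, I will record the counts as minimums and try counting without it. I could use a chromosomal marker, validated against the unmarked parent, or identify colonies from nonselective plates by strain-specific PCR or fingerprinting.

Finally, I will compare the counts with nodule occupancy, watching for unstained or partly stained nodules and for good nodulation despite low counts. Provided the competitor's marker is stable and no other rhizobia get in, I can assign unstained nodules to the test isolate.

I will start the retention cultures before sowing, and no isolate that sheds the plasmid will be dropped until I have counted it another way.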